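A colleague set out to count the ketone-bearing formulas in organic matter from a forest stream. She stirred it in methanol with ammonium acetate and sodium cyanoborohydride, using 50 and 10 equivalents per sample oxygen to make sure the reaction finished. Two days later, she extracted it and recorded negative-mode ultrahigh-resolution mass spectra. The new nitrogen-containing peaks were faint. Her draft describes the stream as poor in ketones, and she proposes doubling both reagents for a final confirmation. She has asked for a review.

Adding a large excess is the usual way to finish a reaction, but it assumes that yield levels off. In natural organic matter, this labeling can peak and then decline. At 50/10 equivalents, the nitrogen-containing signal may be about half that at 10/2, resembling an underdose. Her faint peaks therefore cannot establish that ketones are scarce. The cause is unknown and the evidence covers one material, so she should locate her own optimum.

1. Calculate millimoles of oxygen as sample milligrams times oxygen mass fraction, divided by 16.
2. Dissolve 2 mg in 1 mL of anhydrous methanol under argon, without molecular sieves, which reduce recovery. Add 10 equivalents of ammonium acetate and, 30 minutes later, 2 of cyanoborohydride.
3. Alongside, run 2/0.4 and 50/10 equivalents and replicate reagent-free controls.
4. Stir for 48 hours at room temperature. A week improves conversion, but loses more carbon and reveals only modestly more ketone-bearing ions.
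5. Evaporate, then redissolve at pH 2 in a fume hood, because hydrogen cyanide can evolve. Perform solid-phase extraction and record the spectra.
6. Select the dose where the nitrogen-containing share of signal and the extracted nitrogen both peak. This choice matters most. Confirm that nearly all new formulas contain nitrogen.
7. Search for gains of 1.0316 Da per ketone, up to three ketones. Ordinary reagent suffices unless she wants NMR confirmation of primary amines, which needs nitrogen-15 and makes the gain 2.0287 Da.
8. Accept products whose product-to-precursor intensity ratio exceeds the control ratio times a threshold. Start near 1.5 and raise it until control-versus-control detections fall below 1% of treated-versus-control detections.

She should report an approximate lower bound, since surviving precursor peaks can hold both unreacted ketones and ketone-free isomers. Aldehydes react too, so the result is specific to ketones only if aldehydes are scarce.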